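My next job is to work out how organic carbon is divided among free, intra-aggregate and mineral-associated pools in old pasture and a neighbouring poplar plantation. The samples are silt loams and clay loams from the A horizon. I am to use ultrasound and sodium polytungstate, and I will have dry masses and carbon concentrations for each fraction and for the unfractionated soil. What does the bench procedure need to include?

Water that rinses salt out of a heavy fraction takes carbon with it. In topsoil, three rinses remove roughly a tenth of all the organic carbon, with a range from next to nothing to a fifth. Pasture and plantation need not lose the same share, so rinsing could create or hide a difference between them.

The salt itself is easy to account for. A pool equals concentration times fraction mass, divided by the dry soil I started with. Provided concentration and mass both refer to the salty material, dilution drops out.

Before starting, I need carbon and nitrogen figures for the reagent powder, and the operator's agreement to run samples containing it. Any carbonate can be removed by acid fumigation in the hood. I will check the summed pools against unfractionated soil and expect slightly less than full recovery. Nitrogen, if anyone requests it, needs its own recovery check, even with clean reagent.

So I will draw off the liquid and dry, weigh and homogenise each heavy fraction unrinsed.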